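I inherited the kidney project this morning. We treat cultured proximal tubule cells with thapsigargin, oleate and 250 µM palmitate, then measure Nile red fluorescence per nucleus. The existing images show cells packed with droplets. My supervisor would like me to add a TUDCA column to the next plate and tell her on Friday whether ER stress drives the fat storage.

A flat TUDCA column could make me wrongly dismiss ER stress. That much palmitate may fill cells by itself and hide rescue altogether. I'll keep oleate constant and run 0, 50, 100 and 250 µM palmitate, each with and without thapsigargin, with and without TUDCA pretreatment. Subtracting the matching fat-only wells tells me what thapsigargin adds. I'll judge TUDCA by how much of that increment it removes at the lightest load where the increment is clear. Liver-cell thresholds may not transfer to kidney, so I need to find that load myself.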